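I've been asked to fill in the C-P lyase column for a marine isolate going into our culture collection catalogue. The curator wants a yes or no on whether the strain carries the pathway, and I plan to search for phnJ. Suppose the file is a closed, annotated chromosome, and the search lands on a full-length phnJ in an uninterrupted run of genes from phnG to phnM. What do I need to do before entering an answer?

My first thought is that phnJ has a poor record as a lone marker in short-read ocean metagenomes. Over much of the surface ocean it gives around ten times the abundance of phnI, although the enzyme needs both, and curated references with gene-specific cutoffs don't prevent that. If I were estimating the share of carriers in seawater, I'd count phnI, phnJ and phnM and compare their abundance, taxonomy and trends before quoting anything.

But that trouble comes up when fragments of 100–125 bp from a mixed community are assigned to genes and tallied. I'm tallying nothing. I would have one finished chromosome, with the whole gene in view and its partners right beside it. Whatever lies behind the disagreement in read counts, it has no bearing on whether these genes are in this strain.

So the ordinary annotation routine will do:

1. Search the predicted proteins against curated PhnJ references.
2. Confirm that the match spans the protein, and note its identity and coverage.
3. Open the annotation at that position and copy down the locus tags and coordinates of the operon.
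4. Save the genome accession and database version with the entry, so that the curator can trace the call.

There's no reason to normalize to housekeeping genes, since the answer is presence in a single genome. Nor would going back to the raw reads and counting three subunits tell me anything that the finished sequence doesn't already show.

The column asks about gene content, so I'll word the entry that way. With that search result, I'll enter "yes, encodes C-P lyase", cite the full-length phnJ and its intact operon, and move on to the next strain.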